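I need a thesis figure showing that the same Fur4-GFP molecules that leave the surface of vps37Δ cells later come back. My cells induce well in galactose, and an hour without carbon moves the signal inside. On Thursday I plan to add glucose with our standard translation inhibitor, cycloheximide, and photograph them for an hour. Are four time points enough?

Four will do, but change the medium. Cycloheximide prevents detectable Fur4 recycling even in this strain, so your figure would show nothing returning. Limit synthesis through the promoter instead, following 90 minutes of galactose with 20 minutes of glucose before starvation. Then refeed with glucose alone, keeping a parallel tube with 0.1 mg/ml cycloheximide as a deliberately blocked comparison. Photograph both and assay uracil transport at roughly 3, 10, 30 and 60 minutes, expressing transport as a percentage of its pre-starvation value. Judge recycling from the untreated tube.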